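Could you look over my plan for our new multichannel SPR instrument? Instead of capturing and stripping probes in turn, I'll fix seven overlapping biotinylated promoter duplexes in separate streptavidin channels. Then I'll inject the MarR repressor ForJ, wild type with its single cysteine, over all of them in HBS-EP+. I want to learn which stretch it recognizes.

Put fresh 1 mM DTT in the running buffer and the protein dilutions before your first injection. HBS-EP+ has no reductant, and you should expect oxidized ForJ to bind strongly along the whole tiled promoter, even with each duplex in its own channel. Its specific sites emerge only under reducing conditions.

If all seven channels respond in plain buffer, don't report a lack of sequence preference. Run that same protein batch with and without DTT, and locate the site from the duplexes that stay positive with DTT.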